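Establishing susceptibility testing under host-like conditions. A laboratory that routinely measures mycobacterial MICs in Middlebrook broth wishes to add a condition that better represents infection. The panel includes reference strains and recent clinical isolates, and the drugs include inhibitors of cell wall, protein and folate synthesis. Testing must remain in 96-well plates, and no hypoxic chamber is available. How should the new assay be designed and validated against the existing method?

I would add one mildly acidic, lipid-based medium and run it alongside unchanged Middlebrook broth. This models aspects of the macrophage environment while allowing the growth an MIC requires. Improvised hypoxia in sealed plates is too variable for routine use.

Start with 7H9 base buffered to pH 6.0 with 100 mM MES, containing 0.5% fatty acid-free albumin, 0.05% tyloxapol and about 0.1 mM cholesterol, omitting glucose, glycerol and OADC. Pilot growth across the panel, testing acidity and carbon source separately so that later shifts can be explained. If isolates manage fewer than three or four doublings, raise the pH or add a little fatty acid. A plasma-like medium is the better choice if extracellular infection or folate antagonism is the main interest, while infected macrophages suit confirmation of selected results.

For the folate inhibitors, also pilot vitamin B12, which 7H9 lacks and host cells appear to supply. B12 represses the methionine synthase MetE, so M. tuberculosis strains with a defect in the alternative, MetH, recycle folate poorly and can become much more sulfonamide susceptible. The effect may vary with medium, so compare no supplement, 1 µM cyanocobalamin, and B12 plus 1 mM methionine, including H37Rv (intact MetH) and CDC1551 (defective). Give each condition drug-free wells, since B12 alone can starve defective strains of methionine, and check metH in isolates that shift.

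Inoculate both media from one washed, mid-log culture at about 100,000 CFU/mL, using twofold drug dilutions, growth and sterility controls, and water in the perimeter wells. Read at matched control growth, typically about 7 days in standard broth and 10 to 21 in the new medium for M. tuberculosis. Use optical density or visible growth, since acidity affects resazurin. Fix endpoints beforehand, usually 90% inhibition, or 80% for sulfonamides because they trail. Avoid casein digests and control supplement lots, as PABA and methionine can antagonize antifolates. Check drug stability too, particularly for beta-lactams.

For validation, test a reference strain and 20 to 30 isolates, including known resistant ones, with at least a subset repeated on three days across two operators and medium lots. Aim for 95% of repeats within one dilution of the mode, and confirm selected endpoints by CFU. Compare methods using paired log2 MIC differences for each drug, with confidence intervals and Bland-Altman plots.

Reproducible shifts between media are the intended result, so judge success by precision and by separation of resistant from susceptible isolates. Existing breakpoints will not transfer, and clinical reporting should remain with the standard method.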